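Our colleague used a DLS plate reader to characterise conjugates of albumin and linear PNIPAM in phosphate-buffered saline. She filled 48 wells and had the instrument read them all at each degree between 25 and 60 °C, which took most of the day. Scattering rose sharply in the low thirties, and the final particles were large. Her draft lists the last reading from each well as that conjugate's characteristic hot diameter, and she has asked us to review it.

The scan is useful for locating the transition, but the hot diameters need remeasuring. Reading every well at every degree made the heating very slow, and uncrosslinked PNIPAM, including its protein conjugates, forms larger particles when warmed slowly. Longer equilibration is no remedy. Even in water the effect of heating rate persists, and in this buffer aggregation may add further growth for hours.

She should load only a few wells with fresh material at one concentration and read them at 25 °C. She should then heat directly to 60 °C at about 10 °C/min or faster, checking the rate in a spare well. If the plate cannot manage this, she should use a fast cuvette holder. Five readings should begin about 30 seconds after the liquid reaches temperature, with the same delay for every conjugate. Controls in water will help identify growth caused by salt. She should also check recovery at 25 °C, though precipitates may need lengthy cold storage.

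The revised table should give each diameter's heating rate, medium, weighting and time since heating.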